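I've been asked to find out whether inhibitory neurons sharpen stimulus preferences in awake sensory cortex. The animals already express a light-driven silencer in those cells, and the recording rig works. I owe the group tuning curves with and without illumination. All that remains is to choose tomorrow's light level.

My instinct is to try everything up to maximum, but removing too much inhibition can abolish responses and leave cortex permanently bursty. Calibration alone could compromise both trial types.

I'll record spontaneous and evoked activity first, then raise brief pulses from dim, without stimuli, and keep the first level that clearly increases firing. Brightness alone won't tell me suppression strength.

The risk is unquantified and labs' results differ, so I'll recheck light-off rate, burstiness, and responses after calibration and at the end. If they stay shifted, I can't trust a null.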